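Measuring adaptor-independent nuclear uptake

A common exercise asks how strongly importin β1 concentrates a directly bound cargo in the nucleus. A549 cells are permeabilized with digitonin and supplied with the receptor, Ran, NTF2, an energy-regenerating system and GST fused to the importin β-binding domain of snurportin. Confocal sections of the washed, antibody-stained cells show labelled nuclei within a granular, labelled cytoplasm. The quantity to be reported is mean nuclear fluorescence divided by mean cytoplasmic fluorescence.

Cargo seen in the cytoplasm of a washed, permeabilized cell is largely material attached to residual structures. It enters the denominator regardless of how well transport has worked, so a twofold rise in this signal halves the reported value.

The remedy is to carry out transport in 0.01% Triton X-100. Detergent is traditionally excluded for the sake of the nuclear envelope, but damage depends on dose. At about 0.16 mM, Triton is below its critical micelle concentration and can discourage attachment while nuclei continue to concentrate cargo. BSA at 1% is a slightly less effective alternative, and a tenth of that amount should not be presumed to work.

The benefit has not been quantified and needs confirming in each cell line. Process unblocked, BSA and Triton samples identically. Following the complete incubation, apply an antibody to an intranuclear protein without the usual permeabilization step. Sound nuclei remain unlabelled, unlike those exposed to 0.25% Triton. Establish also that a dextran of comparable size to the cargo is excluded, that import requires receptor and energy, and that imported cargo is retained. Use the lowest-background condition meeting these criteria.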